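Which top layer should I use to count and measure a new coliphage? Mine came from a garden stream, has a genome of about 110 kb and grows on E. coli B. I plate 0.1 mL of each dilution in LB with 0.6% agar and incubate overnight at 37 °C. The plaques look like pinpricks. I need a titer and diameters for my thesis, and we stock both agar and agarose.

Most people keep their 0.5–0.75% overlay or switch to dilute agarose, and either choice can cost plaques. The conventional gel can underestimate titer severalfold. Agarose, compared with agar at the same low percentage, can give reduced counts and diameters half as large or smaller.

Try 3 g of ordinary agar per liter of LB over a 1.5% base. That advice rests on limited evidence, so test it by plating one dilution series in 0.2%, 0.3% and 0.5% agar. Use duplicates and three independent runs, keeping the lawn density, overlay volume and incubation identical. Let the plates set level for 30 minutes at about 20 °C, or longer for 0.2%, and incubate lid-up if the top might slide.

Photograph them beside a ruler and measure isolated plaques. Your titer is plaques ÷ (0.1 mL × dilution), with dilution written as, say, 10⁻⁷. Look for the plateau where softer agar stops raising the log titer. If 0.3% is on it, use that routinely. For bigger plaques, consider 0.2% with fewer per plate. Then keep one recipe throughout your thesis so that the measurements remain comparable.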